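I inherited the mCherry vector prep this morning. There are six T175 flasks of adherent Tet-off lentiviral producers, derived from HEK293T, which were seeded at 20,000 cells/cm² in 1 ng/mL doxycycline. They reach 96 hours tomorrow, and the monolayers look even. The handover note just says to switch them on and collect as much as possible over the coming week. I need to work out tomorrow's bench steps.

My instinct is to reach for PBS, since doxycycline keeps production off. But how much would survive a plain medium change? If a flask retains 0.5 mL and I add 35 mL, I get 1 × 0.5/35.5, or about 0.014 ng/mL, apart from drug inside the cells. The next feed cuts that further.

A rinse therefore buys me little, and I need these loosely attached cells to last all week. Washing tends to leave a smaller, more erratic total, probably by unsettling the monolayer. I won't rinse, even with medium.

Tomorrow I'll aspirate one flask at a time and straight away run 35 mL of warm, doxycycline-free complete medium slowly down the wall. The 24-hour supernatant goes to waste and gets replaced. From 48 hours I'll collect and refeed daily, stopping when cells lift substantially.

For each collection I'll record floating cells and infectious titer. My score is titer times volume, summed over harvests and divided by 175 cm². Support for this approach is limited, so if production starts late under an intact monolayer, I'll compare rinsed and unrinsed flasks next time.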